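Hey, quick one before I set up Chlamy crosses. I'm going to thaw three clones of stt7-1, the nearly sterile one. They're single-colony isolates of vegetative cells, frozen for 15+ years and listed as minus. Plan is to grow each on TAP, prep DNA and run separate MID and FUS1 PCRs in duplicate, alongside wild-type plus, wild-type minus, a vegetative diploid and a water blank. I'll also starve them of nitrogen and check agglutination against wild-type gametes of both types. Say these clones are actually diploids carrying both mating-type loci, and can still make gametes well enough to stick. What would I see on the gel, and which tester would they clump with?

Your two assays report different things. PCR detects which loci are present, with MID marking minus and FUS1 marking plus, while agglutination shows which gamete programme is running. MID switches on the minus programme and suppresses the plus one, so a cell carrying both loci behaves as minus. That would fit the way your stocks were labelled.

One way your samples could differ from the diploid control yet give the same gel is by being mixtures of plus and minus haploids, since PCR pools DNA from many cells. That is unlikely for single-colony isolates of vegetative cells, and would require carryover or contamination in all three. Your agglutination test also checks it: a substantial mixture of competent gametes would clump on its own after starvation and react with both testers. Just look at an unmixed drop of each.

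The clones may also stick less strongly than your wild types, given their poor fertility. Since you are supposing they still agglutinate, that would affect the size or speed of clumping without changing the partner.

You should see both a MID band and a FUS1 band for each clone, in their separate reactions, matching the vegetative diploid. Wild-type plus should give only FUS1, wild-type minus only MID, and water neither. The clones should clump with the plus tester, and not with the minus tester or by themselves.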